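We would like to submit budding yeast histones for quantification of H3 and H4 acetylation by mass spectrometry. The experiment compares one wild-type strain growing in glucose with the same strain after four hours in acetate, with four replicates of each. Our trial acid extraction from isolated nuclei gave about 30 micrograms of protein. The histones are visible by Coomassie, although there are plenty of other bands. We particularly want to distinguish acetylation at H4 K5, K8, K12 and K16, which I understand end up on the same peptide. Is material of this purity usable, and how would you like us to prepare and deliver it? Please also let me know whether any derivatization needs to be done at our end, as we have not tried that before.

Yes, that purity should be usable. Extra bands are normal in yeast acid extracts, and histones visible by Coomassie are generally sufficient. Please don't derivatize anything, as it is best done on all eight samples together just before digestion.

Aim for 20 to 30 µg of total protein per replicate, each from an independent culture. Harvest quickly and process glucose and acetate samples side by side, keeping them cold with protease inhibitors and deacetylase inhibitors, such as 10 mM each of sodium butyrate and nicotinamide. Acetylation can change during spheroplasting, so keep that step short and include the inhibitors there too. Cells grown in acetate may digest more slowly, in which case cryogenic grinding of all samples is a good alternative.

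Precipitate the extracts with 20 to 25% TCA, wash twice with cold acetone and air-dry briefly. Histones often form a film on the tube wall, so take care not to scrape it away. Send the pellets in low-binding tubes on dry ice, free of detergent, with a sample list, protein estimates and a gel image. If background proves troublesome, we can work from excised gel bands instead.

You are right that all four lysines share one peptide, H4 residues 4 to 17, once free lysines are blocked before trypsin digestion. Standard propionylation readily gives the proportions carrying zero to four acetyl groups, but positional isomers have identical masses and largely coelute, so assigning sites requires fragment ions. For your question I would use deuterated acetic anhydride with targeted MS/MS, which makes the forms behave almost identically and gives occupancy at each lysine. Please tell us if you also need combinations of sites, since some diacetylated forms take additional work. The same digest covers the main H3 tail sites.

Send your trial extract first, so we can check coverage and confirm the method and delivery date before you prepare the full set.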